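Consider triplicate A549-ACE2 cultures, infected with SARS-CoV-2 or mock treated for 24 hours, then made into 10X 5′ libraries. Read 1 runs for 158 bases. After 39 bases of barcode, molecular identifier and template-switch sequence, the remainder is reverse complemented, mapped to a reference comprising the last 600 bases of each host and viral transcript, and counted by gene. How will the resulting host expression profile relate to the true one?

The profile will be severely distorted. It will be dominated by short transcripts, while most host genes will be greatly undercounted or appear absent, because the reads and the reference cover opposite ends of the RNA.

In a 10X 5′ library, the barcode and molecular identifier are attached through template switching where reverse transcription finishes, normally at the transcript's 5′ end. Removing 39 bases from read 1 therefore leaves roughly the first 119 bases of the transcript. Reverse complementing changes the strand to which that sequence aligns, but it does not move it to the other end of the molecule.

For a 2,000-base mRNA, the read covers about positions 1 to 119, whereas the reference contains positions 1,401 to 2,000. There is no overlap. Only transcripts of about 600 bases or fewer will contain the whole read, with partial matches possible up to roughly 700 bases. Most human mRNAs are considerably longer.

The surviving counts will come largely from short messages, such as those for many ribosomal proteins and metallothioneins. Longer genes will contribute some reads through short isoforms, broken RNA or premature template switching, but these will not reliably measure their abundance. Normalising to total counts will then inflate the apparent share of the short transcripts.

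Triplicates may agree closely, since they all have the same bias. The mock comparison may retain useful fold changes for some short genes, but it cannot recover responses in genes whose reads were discarded. Any infection-induced RNA cleavage could also create new 5′ ends inside the reference window and mimic increased expression.

The libraries themselves are usable. Remap the reads to full-length transcripts, or to a combined host and viral genome with a splice-aware aligner, with the strand setting matched to the reverse-complemented reads, and then count molecular identifiers by gene.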